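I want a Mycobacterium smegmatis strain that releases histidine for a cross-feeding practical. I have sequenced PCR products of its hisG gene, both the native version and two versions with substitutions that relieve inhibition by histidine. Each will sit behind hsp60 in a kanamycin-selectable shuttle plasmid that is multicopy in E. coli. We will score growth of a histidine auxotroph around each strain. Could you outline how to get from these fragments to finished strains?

Most people would transform DH5α, sequence minipreps and then move the plasmids into M. smegmatis. That is reasonable for native hisG, but send the two mutant ligations straight into M. smegmatis.

The hsp60 promoter works in E. coli, so your cloning host would continuously make an enzyme that histidine cannot restrain. Feedback-resistant trpE behind this promoter can yield no correct DH5α clones even when the normal gene clones, probably through metabolic toxicity. Histidine in LB cannot be expected to switch your mutants off. The trpE evidence is slim, and extending it to HisG and M. smegmatis is an inference, so step 5 includes a check.

1. Have electrocompetent M. smegmatis ready before you ligate.
2. Clone directionally or dephosphorylate the backbone, since empty plasmids take days to weed out. Set up a ligation without insert too.
3. Desalt into water and electroporate most of each mutant ligation, starting with a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω.
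4. Let the cells recover, then spread all of them on 25 µg/mL kanamycin, because ligated DNA transforms poorly. Incubate for three to five days.
5. If you wish, put the leftovers into DH5α beside the native construct. Getting only the native gene suggests selection against the mutants. If that fails too, examine your ligation and cells first. Any rare mutant clone needs complete sequencing, as it may be inactive.
6. Test mycobacterial colonies with one vector primer and one insert primer, which shows orientation and ignores chromosomal hisG. Screen more if the no-insert plate is crowded.
7. Amplify the promoter and whole gene, then digest and sequence the product. Returning the plasmid to E. coli would expose it to the selection you just avoided.
8. Score cross-feeding on histidine-free medium alongside native-gene and empty-vector strains.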